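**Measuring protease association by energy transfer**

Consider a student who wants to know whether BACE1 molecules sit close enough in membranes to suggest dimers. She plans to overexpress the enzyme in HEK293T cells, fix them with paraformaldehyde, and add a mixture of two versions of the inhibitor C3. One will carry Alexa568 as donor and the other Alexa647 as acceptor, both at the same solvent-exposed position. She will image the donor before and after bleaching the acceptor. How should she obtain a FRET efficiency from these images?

The calculation requires both probes to be bound, so she should first change the pair to Alexa488-C3 as donor and Alexa568-C3 as acceptor. Both stain fixed cells. Alexa647-C3 labels living cells that overexpress BACE1 but fails when applied after paraformaldehyde, for reasons that remain unknown. Her original pair would suggest no association whether or not dimers were present.

Choosing by spectra alone also overlooks the dye's effect on binding, which persists at an exposed attachment site. Alexa488 and Alexa568 each make C3 roughly ten times more potent, whereas Alexa647 makes it roughly ten times less so.

The work proceeds as follows.

1. Fix the cells in 4% paraformaldehyde for 15 minutes and wash three times with PBS.
2. Apply 100 nM Alexa488-C3 with 300 nM Alexa568-C3 for 15 minutes at room temperature, then wash. Watch for extra dye accumulation with the mixture. Prepare donor-only and acceptor-only samples as well.
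3. Establish specificity by staining live and fixed cells identically, with and without preincubation in 2 µM unlabeled C3. Blockable signal in both means the probe is ready. Signal only in live cells calls for another dye. If neither stains, measure potency beside unconjugated C3 in one assay, since apparent affinities differ greatly between methods, and try another dye or linker if it has dropped. If fluorescence survives competition, lower the probe concentration and image unstained cells.
4. Record the donor, bleach the acceptor, and record the donor again at unchanged settings. Use the single-probe samples to correct for donor bleaching and channel crosstalk.
5. Calculate E = 1 − D(before)/D(after), where D is background-subtracted donor intensity.

She should then plot E for the Alexa488 and Alexa568 pair against acceptor intensity across cells, to help distinguish association from simple crowding.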